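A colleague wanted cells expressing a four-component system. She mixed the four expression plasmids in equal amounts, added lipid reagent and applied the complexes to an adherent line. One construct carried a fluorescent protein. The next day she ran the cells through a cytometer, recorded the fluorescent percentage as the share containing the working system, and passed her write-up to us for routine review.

Her percentage describes one plasmid. Lipofection can put thousands of copies into a cell, but uptake does not ensure expression, and perhaps only a third of expressing cells will detectably express all four constructs. Her fluorescent population could therefore be about twice the size of the one she wants.

She should repeat the experiment with a distinguishable reporter on every plasmid. Single-plasmid transfections will provide compensation controls. Each threshold should come from a sample given all the plasmids except the one being gated. She should then count live singlets above all four thresholds and report that fraction separately from the fraction showing any color. If she lacks channels, she can combine genes onto fewer plasmids.

Adding DNA is unlikely to close the gap and tends to increase toxicity. Multiplying the four individual efficiencies would undercount complete cells, because the plasmids are not expressed independently. The rough sizes given here rest on one cell line and one lipid reagent, so her own multicolor measurement should replace them.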